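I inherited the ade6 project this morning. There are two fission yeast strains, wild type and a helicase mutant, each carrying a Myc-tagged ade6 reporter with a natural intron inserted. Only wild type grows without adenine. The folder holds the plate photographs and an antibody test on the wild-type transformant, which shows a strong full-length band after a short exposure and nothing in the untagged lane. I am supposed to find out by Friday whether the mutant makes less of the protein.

A rushed blot could understate the defect if the plate reporter barely spliced even in wild type, since growth takes less protein than a visible band does. That would send me looking for a stronger intron. But the antibody test used this very construct, and wild type gave a strong, specific band, so a decrease has room to show.

I will keep the reporter. I will grow three independent cultures of each strain with adenine, load equal protein, and compare unsaturated full-length bands after normalizing to a loading control.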